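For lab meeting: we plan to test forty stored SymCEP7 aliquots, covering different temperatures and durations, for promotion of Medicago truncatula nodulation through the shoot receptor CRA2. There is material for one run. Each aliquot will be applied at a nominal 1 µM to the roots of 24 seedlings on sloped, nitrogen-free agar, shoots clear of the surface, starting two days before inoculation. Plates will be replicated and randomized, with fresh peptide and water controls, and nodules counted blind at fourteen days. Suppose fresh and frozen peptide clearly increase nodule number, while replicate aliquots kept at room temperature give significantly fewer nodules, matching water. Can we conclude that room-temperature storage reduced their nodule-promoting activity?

We start with whether the assay can see activity at all. CRA2 acts in the shoot, and our shoots never touch the agar, so delivery could be a worry. But CEP peptides normally travel from root to shoot in the xylem, and in the proposed outcome fresh peptide clearly increases nodulation by this route. That same control disposes of the concern that nitrogen-free plants already nodulate at their ceiling, or that our timing misses the effect.

Next we ask whether something other than storage could separate the groups. Seedlings sharing a plate are not independent, but we have replicated, randomized plates and replicate aliquots, so one bad plate or tube is a poor explanation. Blind counting deals with scoring bias. Any decay during the assay applies to fresh and frozen peptide too, and both still work. The frozen aliquots also show that aliquoting alone does not remove activity. Forty aliquots offer room for a chance difference, but replicates of one condition falling together to the water baseline, in the expected direction, would be hard to explain that way. Having only one run limits how precisely we can generalize the effect size, while leaving the comparison with concurrent controls intact.

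Then we consider the nominal 1 µM. Room-temperature aliquots might deliver less intact peptide through chemical breakdown, microbial digestion, aggregation or adsorption to the tube. We cannot distinguish these, but each is a way for storage to reduce an aliquot's activity, which is all we are claiming. Likewise, matching water does not prove that no active peptide remains, and our claim does not require that, or a new demonstration of CRA2 dependence.

We therefore run little risk of misattributing this result. We can go ahead as planned and, given that outcome, conclude that room-temperature storage for the durations tested reduced nodule-promoting activity.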